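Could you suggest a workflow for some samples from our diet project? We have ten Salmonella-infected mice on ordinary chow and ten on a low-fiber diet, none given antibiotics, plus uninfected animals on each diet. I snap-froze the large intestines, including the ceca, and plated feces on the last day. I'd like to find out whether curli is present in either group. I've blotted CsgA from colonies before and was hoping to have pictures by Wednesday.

Allow the whole week, because your samples need three successive rounds of formic acid, freezing and drying. The one treatment that works on colonies can leave tissue curli stuck at the top of the gel, and both diets could then look negative even if curli is there.

Start with the ceca, which often give stronger bands, and run the colons too. Pulverize them in liquid nitrogen, weigh out 50 mg, and boil it in 500 µL of SDS sample buffer for 10 minutes. After 5 minutes at 25,000 × g, keep the pellet and give it two 500 µL water washes.

Now comes the part you shouldn't shorten. Suspend the pellet in 500 µL of 90% formic acid in the hood, put everything at −80°C for an hour, and dry it for 24 hours on a lyophilizer rated for acid. Go through all of that a second and a third time, always with fresh acid.

On gel day, add 50 µL of 1× SDS sample buffer, spin for 2 minutes at 25,000 × g, and load 20 µL of supernatant straight away without boiling. Use a 12% gel with a 5% stack, and leave the stack and wells on for transfer. Probe for the 15–17 kDa monomer and the dimer at around twice that size. If only the well lights up, give that material more rounds before calling it.

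Put your uninfected tissue through everything, along with tissue carrying a curli-deficient mutant if available, since well staining can be nonspecific. Acid-treated purified curli will mark the band positions, but neither it nor a spike proves that your tissue fibers came apart.

Without antibiotics, some mice may carry too few bacteria for detection, so compare every blank lane with its fecal count. The method has only modest, qualitative support, so I would report detected or not detected and avoid fold differences between diets.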